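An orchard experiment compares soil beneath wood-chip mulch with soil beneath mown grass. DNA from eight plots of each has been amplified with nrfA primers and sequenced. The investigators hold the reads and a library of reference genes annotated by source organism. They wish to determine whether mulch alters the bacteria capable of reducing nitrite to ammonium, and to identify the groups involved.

Consider how these sequences arose. Genes diverged into clades, and transfer and loss distributed them unevenly among organisms. Resemblance between reads therefore tracks gene clade more reliably than host.

A naive Bayesian classifier repeatedly samples short words from a query, votes for the best match, and totals votes at each rank. If the matching clade spans three equally favored phyla, each receives about a third. None reaches a cutoff of 50, leaving only Bacteria. Yet the clade's support is the sum of all three.

To recover that sum, make clade the top of the hierarchy. Assign each reference copy on a protein tree, then prefix every rank: `CladeX_Bacteria;CladeX_Phylum;...;CladeX_Genus;`. Repeating the prefix also separates a genus's different clades in summaries. Classify, and report the clade with the deepest supported taxon.

Similarly, if one variant rises under mulch while another falls, merging them cancels the signal. Greedy clustering risks such mergers, so prefer OptiClust, starting at 97%.

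This argument predicts more assignments without guaranteeing correct ones, so measure errors using references withheld from training.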